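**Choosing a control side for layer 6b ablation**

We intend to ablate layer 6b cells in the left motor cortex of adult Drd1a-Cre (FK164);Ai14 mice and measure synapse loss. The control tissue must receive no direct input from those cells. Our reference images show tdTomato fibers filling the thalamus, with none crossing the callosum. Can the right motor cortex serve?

1. Map the input first. Viral GFP reveals crossed axons in this line, so a red thalamus cannot validate an empty callosum.
2. Give pilot mice large left motor injections of Cre-dependent GFP virus, and wait three to four weeks.
3. Examine the right cortex as well as the midline, since crossings can escape detection.
4. Require reporter-positive green somata and a blank, identically injected Cre-negative littermate, to exclude stray labeling. Failing that, repeat with less virus.
5. If verified axons reach the right motor cortex, use separate sham-operated animals as controls.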